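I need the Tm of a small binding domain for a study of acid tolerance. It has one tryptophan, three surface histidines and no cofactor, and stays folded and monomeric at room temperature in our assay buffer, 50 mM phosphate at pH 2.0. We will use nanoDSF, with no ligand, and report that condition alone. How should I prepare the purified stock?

The obvious fear is that acid leaves nothing to melt, but your domain stays folded in this buffer.

You are also relying on a purified protein having nothing attached, when an unnoticed partner can prop up the fold. Near neutral pH and above, surface histidines can catch stray metal such as zinc and may inflate Tm, which is why one would compare untreated and Chelex-treated samples there. That requires unprotonated groups to grip the ion. At pH 2.0, the histidines, terminal amine and nearly all carboxylates are protonated, so trace metal cannot compete for such casual sites.

Prepare it in the ordinary way. Dialyse into the assay buffer, confirm the final pH, spin out any particles, and load three capillaries at the same concentration. Heat at 1 °C per minute and report the Tm with its buffer and ramp rate.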